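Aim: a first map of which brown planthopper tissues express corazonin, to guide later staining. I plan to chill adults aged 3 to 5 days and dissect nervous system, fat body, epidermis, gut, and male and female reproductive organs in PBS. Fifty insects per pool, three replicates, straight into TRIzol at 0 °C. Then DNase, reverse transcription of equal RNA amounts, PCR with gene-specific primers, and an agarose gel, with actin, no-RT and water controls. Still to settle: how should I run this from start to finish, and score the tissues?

Fifty insects should yield very roughly micrograms of RNA per tissue, against about 0.5 µg needed. Dissecting a pool takes hours, but immediate transfer to TRIzol limits each piece's exposure to minutes, so degradation should be minor.

Primer choice could distort the map if tissues used different transcript forms, but that is unlikely for primers within a short neuropeptide coding sequence. Stray nervous tissue matters mainly if PCR saturates: 1% carryover trails the source by roughly seven cycles, so it should stay faint at moderate cycle numbers.

The plan suits a first map. Dissect in cold PBS, remove ganglia from other tissues, rinse, clean the forceps, and homogenize promptly in TRIzol. Check RNA quality, treat with DNase and reverse-transcribe about 500 ng. Amplify a 150 to 300 bp coding fragment for roughly 30 and 35 cycles, and actin for 22 to 25, then run the gel and sequence one product. Score a tissue as detected when all three pools give the correct band with clean negative controls, provisional when bands are late or inconsistent, and not detected when only actin amplifies. Expect the nervous system to dominate, and stain it first.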